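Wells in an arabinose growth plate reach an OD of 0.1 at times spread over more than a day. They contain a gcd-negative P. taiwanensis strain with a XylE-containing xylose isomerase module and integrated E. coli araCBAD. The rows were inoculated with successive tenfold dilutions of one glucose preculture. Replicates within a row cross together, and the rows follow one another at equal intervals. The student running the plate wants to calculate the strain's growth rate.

A population starting at N₀, with lag λ and rate μ, follows N = N₀ exp[μ(t − λ)]. It therefore reaches a threshold N* at

t* = λ + ln(N*/N₀)/μ.

If a construct is harmful and only a mutant fraction f grows, N₀ becomes fN₀. This adds a delay of ln(1/f)/μ. Rare mutants occur by chance, so equally inoculated wells take off late and unevenly, and their slopes describe the mutants. In this host, araE can cause that pattern even in single copy under its native promoter, whereas araCBAD alone supports good growth. Such scatter calls for testing for a harmful component before adding transport or expression.

Here the spread follows the deliberate dilutions, and replicates agree, so the ordinary calculation applies. Each tenfold dilution adds Δt = ln(10)/μ, giving

μ = 2.303/Δt.

The student should plot crossing time against ln(N₀) and take μ as the negative reciprocal of the slope. No redesign is needed. Results with these cassettes vary between laboratories, so she should check the value against the exponential slopes of ln(OD) in her own wells.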